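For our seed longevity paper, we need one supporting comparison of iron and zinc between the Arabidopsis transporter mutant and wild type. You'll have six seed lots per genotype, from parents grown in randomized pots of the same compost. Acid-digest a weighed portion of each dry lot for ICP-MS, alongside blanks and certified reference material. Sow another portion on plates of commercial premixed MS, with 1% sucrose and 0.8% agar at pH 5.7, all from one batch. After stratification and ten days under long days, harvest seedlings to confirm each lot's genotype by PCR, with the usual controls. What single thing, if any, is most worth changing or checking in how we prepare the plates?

The first step is to trace which results depend on the plates. Iron and zinc are measured in dry seed digested directly, with blanks and certified reference material covering contamination and recovery. The plates receive a separate portion of each lot and supply only seedling DNA. They could therefore spoil the comparison only by preventing genotyping or causing a lot to be assigned the wrong genotype.

Agar can carry appreciable, batch-dependent amounts of metals, which matters when seedlings are being starved of iron or zinc or analyzed for them. Here, no plated material reaches the ICP-MS, and the metal content of the seed was fixed on the parent plants. Trace metals in the agar cannot alter a PCR genotype.

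A more relevant possibility is selective growth. A transporter mutant might establish poorly, so that a mixed lot was represented mainly by its wild-type seedlings, or a pure mutant lot yielded too little tissue. However, seedling defects in metal storage or mobilization generally show up on deficient medium. Full-strength MS supplies about 100 µM chelated iron and 30 µM zinc, both available at pH 5.7, and sucrose supports weak seedlings. Even small, pale plants provide enough DNA at ten days, and widespread failure to germinate would be obvious on the plates and would leave the metal measurements intact.

Sucrose can also encourage microbial growth, but routine seed sterilization handles that, and stray microbes are unlikely to amplify with gene-specific Arabidopsis primers. It could mask differences in seedling vigor too, but these plates are not being used to score vigor or longevity. Using a single batch gives every lot the same conditions in any case.

None of these routes poses an appreciable risk to the iron and zinc comparison. The plates should be prepared as planned, with no change or additional check.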